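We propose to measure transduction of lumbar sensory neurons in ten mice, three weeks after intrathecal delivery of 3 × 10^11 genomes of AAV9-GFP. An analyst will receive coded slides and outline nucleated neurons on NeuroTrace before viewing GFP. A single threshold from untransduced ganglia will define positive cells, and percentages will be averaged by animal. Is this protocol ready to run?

Review. Most reviewers would ask about favouring bright cells, but coded slides and outlining before GFP is viewed dispose of that.

My concern is that eligibility for counting depends on a property that the treatment could change. Where that is so, the most disturbed cells tend to exclude themselves. Brain immune cells that develop without the actin regulator Arp2/3 offer a comparable pattern, of unknown cause: a subset loses much of a standard identifying protein, and risks being discarded during sorting. Here the entry requirement is NeuroTrace, and the likely casualties are heavily transduced neurons. You could report too low a percentage from apparently unharmed tissue.

I would make two additions first. Under these conditions, some intensely green neurons lack NeuroTrace, perhaps because overexpression interferes with protein synthesis, and some neurons are replaced by satellite cell nodules. Keep your blind pass, but follow it with a search of unsaturated GFP images for unoutlined cells with neuronal size, shape and nucleus. Add them to numerator and denominator, and give both estimates, since the correction is unvalidated and may be small. Then score neighbouring hematoxylin and eosin sections blind, from no lesions to nodules replacing several neurons. If lesions are present, state that your percentage refers to surviving neurons.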